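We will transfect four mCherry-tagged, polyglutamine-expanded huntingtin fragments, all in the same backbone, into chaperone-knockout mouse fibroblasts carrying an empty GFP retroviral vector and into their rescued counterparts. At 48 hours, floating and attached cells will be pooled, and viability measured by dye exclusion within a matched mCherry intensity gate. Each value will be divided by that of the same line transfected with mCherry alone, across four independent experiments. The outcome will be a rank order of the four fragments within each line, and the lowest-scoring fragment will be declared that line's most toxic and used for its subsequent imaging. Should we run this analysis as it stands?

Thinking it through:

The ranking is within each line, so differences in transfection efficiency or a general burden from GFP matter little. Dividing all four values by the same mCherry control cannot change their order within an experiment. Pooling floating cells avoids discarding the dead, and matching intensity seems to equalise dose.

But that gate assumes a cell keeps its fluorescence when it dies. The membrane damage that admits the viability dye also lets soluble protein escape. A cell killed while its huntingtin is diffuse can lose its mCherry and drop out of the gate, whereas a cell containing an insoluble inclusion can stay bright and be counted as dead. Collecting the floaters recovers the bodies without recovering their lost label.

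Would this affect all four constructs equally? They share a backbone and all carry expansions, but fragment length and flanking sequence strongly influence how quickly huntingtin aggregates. Still, to change the winner, differences in label retention would have to outweigh the real differences in killing, and nothing you describe shows that they do. Dead cells that lose their colour can still be counted outside the mCherry gate, so the same files offer a cheap check. See whether the overall dead fraction tells the same story, allowing for transfection efficiency.

Could mCherry alone harm chaperone-deficient cells that already make GFP? It might, which would lower that line's denominator and make every fragment look milder there. That would matter if you were comparing scores between knockout and rescue. But you are only ordering fragments within each line. Even if the control's viability were halved, all four scores in that experiment would double, and the lowest would remain the lowest.

So yes, run the analysis as it stands. Rank the fragments separately in each line across the four experiments, and take that line's lowest-scoring fragment forward for imaging.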